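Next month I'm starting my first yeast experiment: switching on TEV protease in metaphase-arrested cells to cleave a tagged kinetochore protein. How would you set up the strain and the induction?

I would use budding yeast with MET3-CDC20 for the arrest and integrated GAL1-driven, nuclear-localised TEV, so the two are controlled independently. Request the published strains from the Uhlmann or Nasmyth labs if you can.

1. Insert three tandem TEV sites into an exposed, poorly conserved linker in the only copy of your gene, with a terminal epitope tag. Confirm normal growth without TEV, and choose a position where cleavage separates functional domains.
2. Grow at 25°C in methionine-free synthetic medium with 2% raffinose to an OD600 of 0.2 to 0.4. Avoid glucose, which blocks induction, and keep this strain off YPD, which arrests it.
3. Move to YP raffinose with 2 mM methionine for about three hours, until over 90% are large-budded. Confirm short spindles and undivided nuclei.
4. Add 2% galactose, top up methionine hourly, and blot samples at 0, 30, 60, 90 and 120 minutes. Expect substantial cleavage in one to two hours.
5. Include no-galactose and no-TEV-site controls.

Pilot the blot first, looking especially for fragments at time zero, because a little leaked protease can cut a lot. If you see them, shorten the raffinose growth or use a single-copy TEV integrant. Keep the full-length GAL1 promoter, since the weaker, truncated GALL can leak more in raffinose.

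Estradiol-inducible TEV is better if you need glucose medium. Nocodazole at 15 µg/ml gives an easier arrest, but only if you need neither attachments nor your protein for the checkpoint.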